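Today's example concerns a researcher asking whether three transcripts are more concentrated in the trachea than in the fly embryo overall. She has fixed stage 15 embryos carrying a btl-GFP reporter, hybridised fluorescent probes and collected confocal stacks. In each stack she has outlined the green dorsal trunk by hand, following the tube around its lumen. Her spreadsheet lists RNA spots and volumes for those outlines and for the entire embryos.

Divide the spot density inside each outline by that embryo's overall density, and summarise the ratios across embryos. She can report these as dorsal trunk enrichment.

When would btl mislead us? It would if we dissociated the embryos and let brightness alone choose the cells. We would then collect amnioserosa, endoderm and lateral ectoderm along with trachea and midline, and even a midline control would leave a mixture. But notice that she traced the tube. Anatomy has already excluded those other tissues, so the standard imaging marker serves her perfectly well.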